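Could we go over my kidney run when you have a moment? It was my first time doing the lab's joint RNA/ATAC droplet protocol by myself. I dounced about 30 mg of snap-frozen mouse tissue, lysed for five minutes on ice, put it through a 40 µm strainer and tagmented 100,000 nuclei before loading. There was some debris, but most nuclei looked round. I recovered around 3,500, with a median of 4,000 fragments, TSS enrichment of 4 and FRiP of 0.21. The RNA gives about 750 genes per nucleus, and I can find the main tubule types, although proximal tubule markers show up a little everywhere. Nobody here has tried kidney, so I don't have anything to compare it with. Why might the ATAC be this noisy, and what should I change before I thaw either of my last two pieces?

My best bet is overlysed nuclei plus free chromatin carried into tagmentation. A strainer won't remove that material, and widespread proximal tubule markers fit leakage from broken cells, although some is usual in kidney. Recovering the main tubule types on your first solo run is a decent start.

Check your existing data before thawing anything. Kidney is rich in mitochondria, so see whether mitochondrial reads count against your FRiP, though they wouldn't explain low TSS enrichment. Then plot TSS enrichment against fragments per barcode. Separate good and poor populations suggest debris called as cells, which stricter filtering can rescue. Many nuclear fragments in empty droplets suggest free chromatin, while uniformly poor nuclei suggest lysis damage or tissue quality.

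Practice on spare mouse kidney frozen the same way. Dounce straight from frozen in cold buffer with 1 U/µl RNase inhibitor, using only enough strokes to disperse it. Compare your current lysis with two minutes, and with two minutes at half the detergent, counting douncing time if detergent is present. Dilute promptly, filter and wash twice in buffer with 1% BSA and RNase inhibitor, spinning at 500 g for five minutes at 4°C. Put half of each prep through an iodixanol cushion, which removes much of the debris and mitochondria. Expect losses, so recount with DAPI and keep your usual ratio of nuclei to Tn5.

Choose by shallow bulk ATAC sequencing, since round nuclei can still give noisy libraries. TSS enrichment of 6 or more on the same pipeline would be encouraging. If clean nuclei remain noisy, titrate Tn5 twofold each way. If only the droplet libraries stay noisy and your protocol runs RT and PCR in the same drop, magnesium may be reactivating leftover Tn5. On practice nuclei, test a droplet mix with a final 1 µM unamplifiable decoy duplex to soak it up and 0.5 µM 3′-blocked adapter-complementary oligo to stop free adapters priming.

Without practice tissue, I'd use the shorter lysis and cushion on one piece and keep the other frozen. If that is no better, ask how quickly those kidneys were frozen, as new tissue may be the fix.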